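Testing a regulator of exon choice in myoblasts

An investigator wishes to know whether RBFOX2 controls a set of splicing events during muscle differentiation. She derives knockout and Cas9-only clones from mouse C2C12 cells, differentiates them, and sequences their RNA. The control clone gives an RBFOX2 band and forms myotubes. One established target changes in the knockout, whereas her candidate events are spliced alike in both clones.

The interpretation depends chiefly on how much RBFOX2 the control contains. A selected clone may express a small share of the parental amount and still show a band and differentiate. If f(x) is the spliced fraction at protein level x, this experiment measures f(control) − f(0), although the question concerns f(parental) − f(0). Events that need abundant protein can therefore look unregulated even when a sensitive target responds.

1. Differentiate parental cells, several controls and the knockout together. Quantify RBFOX2 on one blot against serially diluted parental lysate, with loading and differentiation markers.
2. Retain controls near the parental amount, and include parental RNA in the analysis.
3. Calculate spliced/(spliced + unspliced) for each event, since raw counts also track abundance. Verify several known targets by RT-PCR.
4. Restore RBFOX2 in steps up to the parental amount, and deplete it acutely in parental cells to test for adaptation.

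Evidence for weakly expressing controls comes from a single cell line, so the blot must decide each case. Without it, a negative conclusion applies only to the clones compared.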